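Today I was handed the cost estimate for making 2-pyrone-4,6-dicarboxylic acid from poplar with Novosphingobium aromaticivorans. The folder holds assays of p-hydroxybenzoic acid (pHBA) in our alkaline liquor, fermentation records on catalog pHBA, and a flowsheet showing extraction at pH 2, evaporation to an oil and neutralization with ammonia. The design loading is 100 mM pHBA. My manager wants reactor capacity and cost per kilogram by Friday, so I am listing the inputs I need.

Ordinarily I would copy the pure-substrate yield into the spreadsheet, but that assumes the oil takes only one ammonia per pHBA. With its other acids, it could take about four. Our design would then carry some 400 mM ammonium, against a tolerance near 100 mM, and I would be pricing product we could not expect to make. I should give no credit for extra aromatics either.

My first input must be R, the moles of ammonium per mole of pHBA in actual neutralized feed. Allowable loading is roughly 100/(R + 0.6) mM, with 0.6 a placeholder for pH control that I need to measure. An R of 4 allows about 20 mM, meaning five times the planned volume.

I will therefore cost another route: two equal-volume ethyl acetate extractions at pH 5.5, repeated back-extraction into plain water, concentration to 75 mM, and then ammonia. That should bring R near 1. I will assume 45 mM, fed stepwise to stay under 20 mM in the broth, and include the considerable water evaporation.

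Support for these figures is thin, especially above 50 mM. I will request a bench check of R, recovery and yield, and mark the estimate provisional.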